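You might read a high value on an MRI perfusion map as vigorous blood flow in the cortex. Some of it, though, can be labelled water in the nearby cerebrospinal fluid. The usual analysis sets that fluid's signal to zero, leaving grey matter to take most of it.

Likewise, someone fitting a free energy curve to simulations may pin the noise at the sampling error. Any further mismatch must go somewhere, so the curve turns rough to accommodate it. Each analyst has locked a number that was really uncertain, and another number has moved to cover for it.

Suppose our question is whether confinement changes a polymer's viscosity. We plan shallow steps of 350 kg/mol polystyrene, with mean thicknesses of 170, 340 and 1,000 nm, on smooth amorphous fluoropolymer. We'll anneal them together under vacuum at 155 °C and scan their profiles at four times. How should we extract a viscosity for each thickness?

Which number would we lock? The slip length, the depth below the wall at which the velocity extrapolates to zero. Set it to nothing, and sliding goes unrecorded like the fluid's signal, while mobility swells like cortical perfusion. Sliding matters most in the thinnest film, so we would discover a confinement effect of our own making.

Perhaps you'd allow thirty nanometres, since levelling is so gentle. That works for chains near 10 kg/mol. Beyond about 100 kg/mol, slip on this surface saturates at 300–350 nm, a scale given by monomer size times the monomer count between entanglements. The error factor is one plus three times slip length over thickness, so our viscosities would be about seven, four and two times too low.

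The imager can add a term, but we need extra samples too, since one profile can't reliably separate slip from viscosity. Give each thickness a twin on bare silicon, anneal them together, and compare the twins' no-slip viscosities. Then fix those values and fit slip on the coating. All three thicknesses should return the same length.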